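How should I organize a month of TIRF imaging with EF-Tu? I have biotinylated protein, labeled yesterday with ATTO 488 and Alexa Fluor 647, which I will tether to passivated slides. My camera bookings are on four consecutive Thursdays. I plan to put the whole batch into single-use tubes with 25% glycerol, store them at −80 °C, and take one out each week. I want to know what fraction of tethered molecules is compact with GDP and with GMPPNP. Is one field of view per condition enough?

Collect several fields, but change your storage plan first. Keep a working portion unfrozen, on ice and dark, and image it as soon as you can. Freeze only a backup.

EF-Tu with these dyes can acquire a population at E = 0.9–1 after thawing, even when flash-frozen in that much glycerol. Tethering will not remove a problem already in the tube. From E = 1/[1 + (R/R₀)⁶], with R₀ = 53 Å, dyes 62 Å apart in open protein give about 0.28, and dyes 41 Å apart in compact protein give about 0.82. You could easily score the extra molecules as compact. An artifact fraction f turns a true fraction p into f + (1 − f)p, so a hypothetical 10% would make 20% look like 28%, however many fields you image.

I would run the month this way:

1. Label a small batch shortly before each later Thursday, ideally from recently purified protein.
2. Before every measurement, incubate 0.5–1 µM protein with 10 mM nucleotide for two hours at 37 °C. Dilute to 50–100 pM in buffer with 1 mM nucleotide and 0.1 mg/mL BSA, adjusting the loading for well-separated spots.
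3. Record replicate never-frozen reference histograms with both nucleotides on your TIRF setup.
4. Start each session with GDP, because mostly open protein best exposes spurious high FRET. Test every thawed tube too, since one good tube does not validate the others.
5. Among spots with both dyes, compare the fraction above 0.9 with your reference. If the increase exceeds the variation among fresh replicates, label new protein. Deleting those traces would also discard real compact molecules.
6. Confirm that GMPPNP still shifts molecules toward compact, and obtain at least three measurements from two purifications.

This is a practical observation for one protein and dye pair, with no established cause or frequency. Shelf life on ice is also unknown, so let the GDP control tell you when to relabel.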